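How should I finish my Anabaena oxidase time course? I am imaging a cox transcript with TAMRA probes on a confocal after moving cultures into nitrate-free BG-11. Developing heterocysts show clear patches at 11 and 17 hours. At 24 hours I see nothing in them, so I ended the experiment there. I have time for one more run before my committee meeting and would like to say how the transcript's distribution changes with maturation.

Above all, extend the run to two days. After long ethanol permeabilization, heterocysts can label up to roughly 20 hours, go blank around 24 and label again around 48. The new envelope probably obstructs permeabilization and then grows leakier. Stopping at the blank forfeits the mature cells, while reading the whole curve literally suggests that expression stops and restarts.

1. Harvest at 8–20 hours, near 24 and near 48. Add times such as 32 and 40, because the start of recovery is unknown.
2. Use an abundant target, ideally at least 1,000 bases long, tiled with 40–48 TAMRA probes of 20 nucleotides each.
3. Fix with formaldehyde. Hold in 70% ethanol for one hour at room temperature, 3–5 hours at 4°C, then one more hour at room temperature, and hybridize.
4. Excite at 561 nm. Collect 565–580 nm for probe and 660–700 nm for pigment, and take brightfield images.
5. Stage cells without consulting probe signal. Proheterocysts have reduced pigment, and mature heterocysts have thick envelopes too. Do not assume that a bright cell at 48 hours is newly formed. Give the fraction labeled for each class and time, and compare transcript distributions between classes.
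6. For vegetative cells, use corrected signal = probe − k × pigment, where k is the probe-to-pigment ratio in unprobed vegetative cells. That ratio differs and shifts unpredictably in heterocysts, so compare those with unprobed heterocysts of the same stage and treat intensities as semiquantitative.
7. Check specificity in a mutant lacking the probed region. A downstream insertion may leave the signal intact.
8. Before calling any dim stage low in expression, check entry with a ribosomal RNA probe and measure the transcript another way.

Tell your committee that the timing rests on one strain and protocol, and that the permeability change is inferred. Late positives could also be an aging subset, which is why your labeled fractions matter. Remap the window if you change strain, growth conditions or permeabilization.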